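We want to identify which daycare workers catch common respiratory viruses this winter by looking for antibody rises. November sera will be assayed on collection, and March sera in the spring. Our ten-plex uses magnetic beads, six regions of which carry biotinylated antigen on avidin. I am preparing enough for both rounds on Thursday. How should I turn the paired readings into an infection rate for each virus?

First make sure that a rise can only come from the serum. Beads refrigerated until March may read higher for some antigens and lower for others, creating or concealing apparent infections. One correction per plate cannot handle both.

On Thursday, suspend the blocked beads in PBS (pH 7.4), 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Split each region into tubes of 60,000 beads, one per plate plus spares, and put them straight into dark storage at −80°C. Both rounds should use beads thawed exactly once, which avidin-captured antigens generally tolerate.

Reserve one unfrozen set for Friday, and compare it with a thawed set on triplicate positive serum dilutions. You want coinciding curves, with CVs between conditions generally under 10%. Prepare any failing antigen fresh for each round. The six-month frozen allowance rests on limited experience, so monitor every antigen with freshly thawed control serum on all plates.

Then calculate March-to-November concentration ratios from in-range readings. For each virus, report the fraction of workers exceeding a prespecified, validated fold rise, accounting separately for vaccination.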